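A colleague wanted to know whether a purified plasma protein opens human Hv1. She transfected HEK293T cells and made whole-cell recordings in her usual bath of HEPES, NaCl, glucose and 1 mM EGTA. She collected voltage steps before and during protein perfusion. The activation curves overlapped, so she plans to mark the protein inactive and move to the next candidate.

That verdict is premature. External EGTA or EDTA alone moves Hv1 activation roughly 40 mV negative in these cells, enough to hide even a strong activator such as albumin. She should retest in chelator-free bath, comparing four conditions at matched pH: no addition, protein, 1 mM EGTA, and both. A response seen only without EGTA could mean either metal removal or gating that EGTA has already saturated. To distinguish them, she should check whether the response survives in H140A, a mutant that binds zinc poorly, and test association by FRET.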